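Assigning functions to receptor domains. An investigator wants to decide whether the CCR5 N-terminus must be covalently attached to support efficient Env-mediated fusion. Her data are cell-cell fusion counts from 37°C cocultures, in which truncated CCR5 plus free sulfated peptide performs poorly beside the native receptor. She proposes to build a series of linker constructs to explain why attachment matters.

Weak rescue may reflect timing, so she should remeasure before cloning. Truncated CCR5 apparently engages slowly, and only after peptide binds. Peptide (200 μM) must therefore be present throughout a two-hour preincubation at the warmest nonfusing temperature, about 27°C, and the following two hours at 37°C. Late addition loses the benefit, and the 18°C appropriate for native CCR5 is too cold. If rescue approaches native fusion at matched receptor density, attachment is dispensable under favorable conditions, although it may still matter physiologically. Evidence across Envs is limited, so she should run both schedules together.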